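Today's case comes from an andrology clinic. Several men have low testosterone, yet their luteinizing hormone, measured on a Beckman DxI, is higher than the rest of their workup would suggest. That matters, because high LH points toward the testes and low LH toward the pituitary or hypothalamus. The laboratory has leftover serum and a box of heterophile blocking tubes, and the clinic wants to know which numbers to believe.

Get a second platform, such as Roche Cobas, to measure these sera before you interpret any blocked result. If you then use the tubes, put treated and untreated portions through both machines.

Why go to that trouble? You probably expect blocking to bring LH down. On this Beckman assay, it can push LH up. Most specimens hardly move, but a sizeable minority leap anywhere from twofold to fortyfold while holding steady on Roche. A man with pituitary disease could suddenly appear to have testicular failure. We suspect that mouse antibodies in the blocker react with anti-mouse antibodies on the assay particles, although that is unproven.

So divide treated by untreated for each man, and flag changes larger than 2.8 times your replicate coefficient of variation. Did only Beckman rise? Suspect the tube, and never release that number. Did Beckman fall into agreement, allowing for the usual platform difference? That supports real interference. Do the untreated results disagree? Keep investigating, whatever blocking did.

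Adult evidence is sparse, so run several interference-free sera too. A single control could easily miss something this erratic.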